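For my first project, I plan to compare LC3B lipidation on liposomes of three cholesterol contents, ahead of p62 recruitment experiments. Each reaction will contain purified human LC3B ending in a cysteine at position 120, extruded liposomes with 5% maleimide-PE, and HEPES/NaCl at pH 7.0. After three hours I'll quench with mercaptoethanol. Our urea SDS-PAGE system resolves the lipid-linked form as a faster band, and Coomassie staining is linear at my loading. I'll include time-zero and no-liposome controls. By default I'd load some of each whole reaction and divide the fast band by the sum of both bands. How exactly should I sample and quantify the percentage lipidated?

Your ratio works if the aliquot represents the whole reaction, the fast band is lipid-linked protein, and nothing changes after sampling. Human LC3B has no native cysteines, so Cys120 gives one attachment site, and pH 7.0 strongly favours thiols over amines. You should therefore get a single product, with the no-liposome control revealing any fast band due to proteolysis.

The most plausible way to be misled is for coupling to continue in the sample buffer. SDS would expose maleimides from the inner leaflet, letting leftover protein react and erasing differences between your liposomes. However, you quench first, and mercaptoethanol crosses membranes readily, so an excess consumes maleimide on both leaflets. Your time-zero sample checks this directly.

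Disulfide-linked LC3B dimers could escape your denominator, but reducing sample buffer returns them to the slow band, where they correctly count as unlipidated. Protein that merely sticks to liposomes also runs there, so flotation or pelleting is unnecessary. Either would remove free protein that belongs in the denominator, and recovery could vary with cholesterol. Staining is linear at your loading, one lipid should make little difference to dye binding by the same polypeptide, and a ratio within a lane cancels loading differences.

There is little risk of bias in your default, so go ahead with it. At three hours, quench, mix to suspend the liposomes, and transfer the same volume of each whole reaction into reducing sample buffer without spinning. Run the three compositions and controls on one gel, integrate both bands with local background subtraction, and calculate 100 × fast/(fast + slow) for each lane. Report the mean and spread across independent reactions as the percentage of total LC3B lipidated at three hours.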